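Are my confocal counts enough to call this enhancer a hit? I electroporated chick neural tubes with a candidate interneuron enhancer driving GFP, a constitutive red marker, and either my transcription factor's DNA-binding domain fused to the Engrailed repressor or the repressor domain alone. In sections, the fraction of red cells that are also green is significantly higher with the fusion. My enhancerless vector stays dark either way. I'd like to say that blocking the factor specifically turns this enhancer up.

Best answer: Not yet. Such fusions can lift even unrelated enhancers roughly two- to fourfold over the repressor alone, and a dark enhancerless vector can miss that. The evidence for that range is narrow, so measure your own background. Choose a countable enhancer from an unrelated neural tube cell type that your factor doesn't control, put it in the same backbone, and image it under both effectors. For each reporter, divide the green fraction with the fusion by that with the repressor alone. Claim specificity only if your candidate's significant rise clearly exceeds the unrelated enhancer's in two independent experiments.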